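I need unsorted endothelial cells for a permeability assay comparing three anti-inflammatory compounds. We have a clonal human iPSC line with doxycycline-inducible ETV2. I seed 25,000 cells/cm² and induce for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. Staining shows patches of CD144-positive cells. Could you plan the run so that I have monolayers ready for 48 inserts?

Fix induction first, because unconverted cells will disrupt your barriers. Your medium can leave only about a third CD31+CD144+, against roughly 80% for mTeSR and over 90% for plain DMEM/F12. It also contains insulin, which lowers purity.

Seed 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Next day, give the nearly confluent layer plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Accept the cell loss, then expand on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Results vary between labs, so compare both induction media by flow cytometry before seeding inserts.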